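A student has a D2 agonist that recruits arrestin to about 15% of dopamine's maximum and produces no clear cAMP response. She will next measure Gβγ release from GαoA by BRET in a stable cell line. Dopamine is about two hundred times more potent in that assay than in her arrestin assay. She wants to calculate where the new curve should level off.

At concentration A, occupancy is A/(A + KA), where KA is the dissociation constant. Multiplying by efficacy τ gives stimulus S, and a saturable sensor reports S/(1 + S). The plateau is therefore τ/(1 + τ).

A 15% plateau implies τ near 0.2. Amplifying roughly two-hundredfold gives 40, so she should predict essentially full height, about 98%.

Efficacy ranking consequently needs a less amplified readout. Subtracting dopamine's log(τ/KA) cancels amplification, allowing bias comparisons between pathways. Labs' findings vary, so she should check that aripiprazole also reaches full height.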